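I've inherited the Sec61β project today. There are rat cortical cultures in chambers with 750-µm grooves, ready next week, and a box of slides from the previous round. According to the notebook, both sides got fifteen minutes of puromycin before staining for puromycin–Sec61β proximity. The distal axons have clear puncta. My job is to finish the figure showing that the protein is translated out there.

Could those puncta have come from cell bodies? The trip needs just 0.83 µm/s, so fast transport could do it. Distance won't carry my argument, and blocking translation everywhere wouldn't locate the source either.

I need puromycin confined to the axon side, with that side's volume lower, then immediate fixation. I'll want axonal signal above an inhibitor control, with dark cell bodies. I also need the mirror experiment: label just the somatic side, confirm it lights up, and count what appears in axons. Little is known about how crossover varies between targets, so I'll measure ours.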